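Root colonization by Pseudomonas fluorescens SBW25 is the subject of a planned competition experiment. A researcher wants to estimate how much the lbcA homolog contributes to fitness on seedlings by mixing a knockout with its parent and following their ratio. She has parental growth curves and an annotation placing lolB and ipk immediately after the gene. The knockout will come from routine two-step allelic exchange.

The competition requires a living mutant, and mutant recovery depends on crossover frequency multiplied by survival. Survival requires lolB and ipk expression, which may depend on DNA inside lbcA. Removing that DNA, even in frame, can therefore make recovery zero.

It follows that the replacement should supply transcription. Insert aacC1 with its promoter, pointing downstream, without a terminator, and sparing lolB's translation signals. Counterselect with gentamicin and retain the cassette.

This matches what works in P. aeruginosa, although the mechanism and transfer are inferred. Check downstream transcripts and complement before interpreting fitness.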